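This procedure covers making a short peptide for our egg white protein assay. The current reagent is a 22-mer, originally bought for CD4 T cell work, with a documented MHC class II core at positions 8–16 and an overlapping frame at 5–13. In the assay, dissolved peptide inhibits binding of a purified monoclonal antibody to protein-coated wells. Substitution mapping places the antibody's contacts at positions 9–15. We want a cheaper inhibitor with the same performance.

**Shortening the inhibitor**

1. Design around the antibody's contacts. When a peptide must stimulate T cells through MHC class II, four native residues before the core are kept by default because they can add considerable potency. These wells contain neither MHC nor T cells, so the class II frames place no limit on trimming.
2. Order positions 9–15 and a slightly longer version, such as 8–16. Mapping by substitution can miss backbone contacts at the edges, and the second peptide checks for them.
3. Acetylate the N-termini and amidate the C-termini. These positions lie inside the parent chain, and capping avoids introducing new charges beside the epitope.
4. Run dilution series of both candidates and the 22-mer on one plate, using molar concentrations and a fixed amount of antibody. This makes the curves directly comparable.
5. Include wells without peptide and wells with an unrelated peptide, to define full signal and reveal nonspecific inhibition.
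6. Fit the usual four-parameter logistic curves. Choose the shortest peptide that reproducibly matches the parent's IC50 and depth of inhibition, since those determine how the assay performs.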